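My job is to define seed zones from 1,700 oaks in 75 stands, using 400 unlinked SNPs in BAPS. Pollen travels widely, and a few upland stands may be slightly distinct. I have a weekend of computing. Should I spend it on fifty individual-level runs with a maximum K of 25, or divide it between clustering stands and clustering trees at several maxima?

Linkage could exaggerate structure, but these markers are unlinked.

What bothers me is that fifty runs would all begin in much the same way. Repeats that face one obstacle can all stop at one wrong answer. Simulations of ring-shaped peptides do this, settling repeatedly on a false shape because none gets hot enough to twist out of it.

In BAPS, the maximum K also limits how finely the sample is first divided. With large microsatellite datasets, faint groups missed then may never reappear. I suspect the same for these SNPs, which could cost the uplands their seed zone.

I will divide the weekend. Ten stand-level runs at K = 30 will supply a best log marginal likelihood. Any grouping of stands is also a grouping of trees, so a lower tree-level score on the same data and model proves that the search fell short. I will try maxima of 100, 300, 500 and 800, continuing until the score reaches or passes that benchmark and stops rising.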